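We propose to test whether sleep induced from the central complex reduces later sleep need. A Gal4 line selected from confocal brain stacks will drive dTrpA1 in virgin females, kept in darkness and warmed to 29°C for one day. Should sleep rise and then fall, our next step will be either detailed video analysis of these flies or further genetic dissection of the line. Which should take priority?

Reviewer's comment: The cells are defined by one marker, vetted in one tissue. Such markers often include other populations, whose activities are then misattributed. The usual rule for recognising dendritic cells, for instance, also admits macrophages in mouse colon.

Here the intruders would be ventral nerve cord neurons. Video could confirm both changes and still leave you reporting a false rebound.

Take the genetics first. The two phases can depend on different cells, the later one probably on the cord, though the evidence covers only one driver. Compare flies with and without tsh-Gal80, with parental controls, and verify that only cord labelling is lost. Test Gal80's effect on each phase. If induction holds and the fall disappears, withdraw the homeostatic interpretation.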